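We call a marker specific when it has stayed quiet in all the other places we happened to look. Change the conditions, and it may turn up in one we skipped. Take the nematode rab-3 promoter, used to silence genes only in neurons. As the worms grow old, it can come on in the gut as well. If their lifespan changes, you may credit the nervous system with something the intestine did.

Now try a case from yeast.

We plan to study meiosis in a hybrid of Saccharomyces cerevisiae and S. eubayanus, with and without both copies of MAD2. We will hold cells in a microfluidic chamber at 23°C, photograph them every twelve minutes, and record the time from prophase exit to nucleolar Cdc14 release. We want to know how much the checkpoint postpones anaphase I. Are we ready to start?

Notice that we have changed the cell and kept our faith in its marker. If the marker now appears in an extra state, we will give that state the wrong name. Cdc14 release is our promoter, the deletion is our old age, and the time before anaphase is our gut. We could stop the mutant's clock early and credit the checkpoint with too long a delay.

The worm can't tell you whether that happens. But in S. cerevisiae itself, mad2Δ and mad1Δ cells often release Cdc14 before kinetochores split at metaphase I, while mad3Δ cells don't. We don't know why, so in the hybrid, suspect it and check the order cell by cell. In companion strains, verify that bulk Rec8 loss coincides with poleward separation, and then score anaphase by that loss. Finally, divide your total at kinetochore splitting, because in cerevisiae, losing Mad2 slows the journey from prophase exit to metaphase while shortening metaphase itself.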